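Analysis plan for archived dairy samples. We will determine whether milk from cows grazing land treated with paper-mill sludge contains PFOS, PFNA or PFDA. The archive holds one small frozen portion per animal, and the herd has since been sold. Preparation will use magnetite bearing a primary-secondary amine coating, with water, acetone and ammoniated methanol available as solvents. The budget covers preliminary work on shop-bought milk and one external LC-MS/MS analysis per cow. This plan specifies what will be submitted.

Submitted fraction. The acetone eluate will be the analytical sample. Although the amine coating suggests the behaviour of a weak anion-exchange cartridge, neutral organic solvent is enough to release long-chain PFAS from this material. Washing with acetone and submitting a subsequent basic eluate would probably lose most of each analyte and produce false negatives that we could never repeat.

Preparation. Each 2 g portion will receive isotope-labelled standards and be extracted with water (2 mL), acetonitrile containing 0.1% formic acid (2 mL) and sodium chloride (1 g). After centrifugation, the supernatant will be frozen at −20 °C for an hour and filtered. This step removes fat and protein, so no solvent wash of the particles is needed.

A 1 mL aliquot will be diluted twentyfold in water, brought to pH 6, and vortexed for ten minutes with 20 mg of particles. Neither quantity will be increased, since doing so can lower recovery. The magnetically collected particles will be sonicated in acetone (2 mL, 30 seconds) and removed. The eluate will be concentrated almost to dryness under nitrogen, reconstituted in methanol (200 µL), and shipped in polypropylene vials with fluoropolymer-free closures.

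Preliminary check. Evidence for this procedure is limited to one laboratory's particles, and the distribution among successive solvents has not been established directly. Before thawing the archive, we will therefore run blanks and shop-bought milk, with and without a spike. We will measure the spent loading solution and successive water, acetone and ammoniated methanol fractions. Labelled standards will be added after elution in these runs, since standards carried through the procedure would hide incomplete release. Absolute recovery per fraction will be 100 × (amount found − unspiked amount) / amount added, with allowance for aliquoting.

Acceptance. Archived samples will be processed once the check confirms the choice of fraction and the complete procedure achieves corrected recoveries of 70–120% with relative standard deviations below 20%.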